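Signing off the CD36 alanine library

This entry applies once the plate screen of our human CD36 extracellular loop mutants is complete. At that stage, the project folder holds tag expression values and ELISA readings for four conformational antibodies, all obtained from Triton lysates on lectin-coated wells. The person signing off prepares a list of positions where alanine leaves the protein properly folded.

Every reading comes from solubilized, lectin-captured protein, which can make a sensitive region look tolerant.

1. Repeat the titrated panel by flow cytometry on fixed, permeabilized cells, because these present membrane-associated CD36.
2. Include ELISA passes, since overlooked defects hide there.
3. In each assay, flag adequately expressed mutants with all four antibodies below 50% of wild type, so that counts are comparable.
4. List positions as tolerant only when both assays retain binding. Report disagreements separately, because neither assay is definitive and little is known about how often they diverge.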